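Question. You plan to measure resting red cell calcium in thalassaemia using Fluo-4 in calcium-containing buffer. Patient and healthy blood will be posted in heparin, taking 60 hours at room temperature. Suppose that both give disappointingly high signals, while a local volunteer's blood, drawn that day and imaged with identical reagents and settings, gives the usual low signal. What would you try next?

Model answer. Faulty dye is the obvious suspect, but the volunteer's normal reading clears it.

The posted samples share a long, unprotected wait, during which a specimen can cease to represent its source. Metronidazole in refrigerated eggs, for example, fades over weeks through an unknown process. Here the error runs upward: warm red cells spend their glucose and ATP, and probably cannot eject the calcium that leaks in. This could conceal a difference between groups.

I would ship both groups in properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes at 4°C. Merely changing to warm EDTA would fail, because the cells' energy supply and membranes seem to matter more than plasma calcium or pumping during transport. As the benefit is not consistent across laboratories, I would test each donor fresh and daily to 72 hours, and measure on site if substantial drift remained.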